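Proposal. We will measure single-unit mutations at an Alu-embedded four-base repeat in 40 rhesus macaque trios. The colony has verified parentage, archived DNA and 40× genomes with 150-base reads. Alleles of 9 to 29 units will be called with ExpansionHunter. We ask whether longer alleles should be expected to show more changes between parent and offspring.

Review. The property under test also governs the quality of its measurement. Longer targets are crossed by fewer reads, so error can rise with length and imitate a biological trend.

Your largest alleles take up 116 bases, and I suspect that they would show more changes even without mutating. At a human Alu-embedded triplet repeat, most carriers of longer normal alleles can receive calls that conflict with long-read amplicons, probably because spanning reads are scarce. Whether your locus does likewise needs testing.

Please budget for deep long-read amplicons from every animal, primed in unique sequence, and use the genomes for SNP haplotypes. Aim initially for 3,000 spanning nanopore reads each, with one basecalling model. Depth cannot establish exactness, so size a subset independently. Substitute ExpansionHunter only if it matches both validated alleles in a few dozen animals enriched for long ones.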